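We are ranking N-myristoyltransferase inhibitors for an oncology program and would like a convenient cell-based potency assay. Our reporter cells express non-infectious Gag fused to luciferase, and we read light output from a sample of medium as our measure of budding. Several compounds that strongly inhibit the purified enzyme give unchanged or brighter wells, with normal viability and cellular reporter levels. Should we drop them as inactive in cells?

Luciferase in whole medium glows whether or not its Gag partner assembled. Blocking myristoylation can apparently release soluble Gag, so your brightest wells could contain the fewest particles. This is unconfirmed for your reporter, so test before dropping anything.

Clear the medium at 3,000 g for 10 minutes, keep an aliquot, and pellet the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal pellet proportions for Gag and normalize to vehicle. Rank compounds by loss of pelleted Gag, reporting total luminescence separately.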